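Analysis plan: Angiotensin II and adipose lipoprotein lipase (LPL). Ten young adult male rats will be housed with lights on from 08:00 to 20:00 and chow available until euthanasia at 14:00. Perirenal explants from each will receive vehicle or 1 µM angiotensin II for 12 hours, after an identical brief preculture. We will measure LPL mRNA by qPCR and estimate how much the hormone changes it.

This assay can miss a real effect when fat is collected at lights-on, at mid-dark or after a 12-hour fast. Suppression is detectable in perirenal fat from fed males taken 6 or 12 hours after lights-on. Our donors will have food throughout, and 14:00 falls six hours into their light phase, so the planned collection is suitable. The open question of whether timing matters after about two days in culture does not affect this design.

The rat will be the unit of analysis. We will average technical replicates, normalize LPL to reference genes that are stable under treatment, and subtract each rat's vehicle ΔCt from its treated ΔCt. Given amplification efficiencies near 100%, fold change will be calculated as 2 raised to the negative of the mean difference. We will report it with a 95% confidence interval and a paired t-test on the ΔCt values.

Conclusions will apply to perirenal explants at a dose far above circulating levels. We will keep the schedule and run the standard paired analysis.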